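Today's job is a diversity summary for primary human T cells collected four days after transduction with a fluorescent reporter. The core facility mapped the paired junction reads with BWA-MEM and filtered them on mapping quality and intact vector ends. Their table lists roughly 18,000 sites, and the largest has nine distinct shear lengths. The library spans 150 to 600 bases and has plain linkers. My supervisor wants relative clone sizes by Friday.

Can I trust length counts? They underestimate a clone when it contributes so many molecules that different ones keep breaking at the same position. For a dominant clone, even statistical correction can fall short, and I would want unique molecular identifiers or a check against raw reads.

But my largest site occupies nine lengths out of several hundred, so coincidences will be rare. Nothing is near saturation. I will use the usual fragment estimate, dividing each site's count by the total over all sites, and send the summary.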